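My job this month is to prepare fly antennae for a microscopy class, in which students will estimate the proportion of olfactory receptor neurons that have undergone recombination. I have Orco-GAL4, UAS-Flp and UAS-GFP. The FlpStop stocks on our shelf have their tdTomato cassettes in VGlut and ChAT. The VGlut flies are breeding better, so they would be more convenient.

I should choose by host gene. These neurons are cholinergic, so ChAT should label most of them, whereas VGlut could leave them entirely dark despite GAL4 and Flp. Students would mistake that for an absence of recombination. The likely cause is that silencing a locus also silences its reporter, although the evidence is narrow and I must check it in antennae. I will pilot both alleles and also cross VGlut to nSyb-GAL4 with UAS-Flp. If ChAT labels my neurons and VGlut labels others in the brain, a VGlut zero here is real and the stock is sound.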